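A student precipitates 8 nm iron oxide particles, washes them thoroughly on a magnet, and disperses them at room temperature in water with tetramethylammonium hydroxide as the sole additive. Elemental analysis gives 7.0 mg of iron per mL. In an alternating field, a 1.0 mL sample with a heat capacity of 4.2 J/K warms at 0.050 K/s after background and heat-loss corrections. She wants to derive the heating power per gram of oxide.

First establish which iron produces heat. An assay measures magnetic particles plus any dissolved or ultrasmall species. After warm citric acid treatment, the latter can hold about half the iron, and the heating mass must come from the fluid's spontaneous magnetization. These washed particles were dispersed in base alone, so that etching is absent and total iron serves.

Energy balance gives P = C × dT/dt = 0.21 W. The oxide is about 70% iron, so its mass is 7.0/0.70 = 10 mg. The specific loss power is therefore 21 W/g at her field amplitude and frequency.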